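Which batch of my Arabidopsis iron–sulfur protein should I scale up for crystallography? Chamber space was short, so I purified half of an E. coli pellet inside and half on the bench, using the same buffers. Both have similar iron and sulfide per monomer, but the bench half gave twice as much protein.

Iron and sulfide totals can barely change even when air moves a cluster to different cysteines. Oxygen can also change cluster type. So overlay concentration-normalized UV-visible spectra before choosing. Different shapes mean you should default to the chamber. Matching shapes favor your bench route, which recovers more soluble, loaded protein. Anaerobic handling isn't automatically best, as some proteins can precipitate under it. Had only the bench worked, you would need independent confirmation of cluster type. Findings differ among groups, so repeat the comparison before scaling up, and choose the crystallization atmosphere separately.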